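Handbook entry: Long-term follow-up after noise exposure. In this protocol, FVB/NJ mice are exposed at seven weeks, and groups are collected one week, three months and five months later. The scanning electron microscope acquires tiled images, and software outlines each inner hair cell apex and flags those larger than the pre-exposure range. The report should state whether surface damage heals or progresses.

Unchecked flags can suggest progressive injury, because healthy FVB/NJ cuticular plates can widen and form knobs by about four months.

1. Collect unexposed littermates at every time point, because normal shape can shift despite good hearing.
2. Reset the software's limits from each control group, matching cochlear position and tilt, so that age is not counted as damage.
3. Section doubtful bulges radially for transmission EM, because outlines hide the interior. Normal plates stay uniformly dense, while damaged ones may be broken or displaced.
4. Record when your controls change, because onset is poorly established.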